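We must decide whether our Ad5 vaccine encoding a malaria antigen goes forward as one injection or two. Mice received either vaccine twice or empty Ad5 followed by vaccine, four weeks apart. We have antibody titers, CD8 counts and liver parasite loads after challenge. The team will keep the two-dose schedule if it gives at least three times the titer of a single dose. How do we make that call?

Start from how each titer arises. Let B be the mean log titer after buffer and then vaccine, a true single dose. Earlier Ad5 exposure shifts this by v, so your controls average C = B + v. Antigen in the first injection adds s, so twice-vaccinated mice average A = B + v + s.

Your comparison, A − C, yields s. Your decision needs A − B, which is v + s. In mice, v is usually negative, because prior Ad5 reduces or abolishes antibody and CD8 responses to antigens it later encodes. You could therefore clear the threshold merely because your controls were suppressed.

Repeat both arms alongside buffer-then-vaccine mice, matching dose, route and timing, with buffer-only mice as the challenge baseline. Judge A − B and its confidence interval against log10(3), about 0.48.

Laboratories report mixed results, and antibodies occasionally rise, as with epitopes displayed on the capsid fiber. Check your own C − B, with two-sided intervals, separately for titers, CD8 counts and parasite loads.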